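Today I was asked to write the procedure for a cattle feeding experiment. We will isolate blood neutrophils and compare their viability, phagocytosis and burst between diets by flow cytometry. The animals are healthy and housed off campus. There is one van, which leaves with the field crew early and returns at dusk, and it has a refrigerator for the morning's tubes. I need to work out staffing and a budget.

The van sets my storage time, and dusk is too late. Neutrophils are short-lived even in cold blood, whichever of ACD or EDTA I choose. After six hours I should expect many preparations to fall below 80% viability, and after twelve, most of them.

I will therefore require isolation to begin within three hours of the first animal being bled. My bleeding window is 180 minutes minus packing, travel, handover and a safety margin. If the herd does not fit, I will split it into batches. The budget must cover a separate driver or an isolation bench at the farm.

I will log each tube's delay and balance it across diets, since phagocytosis can shift even inside that window. Viability will be the fraction of all marker-identified neutrophils that are negative for both annexin V and propidium iodide. Dye exclusion alone would miss early apoptosis.

The evidence for three hours is modest. I will rehearse with paired tubes, one processed immediately and one at my longest delay, and count how many preparations pass.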